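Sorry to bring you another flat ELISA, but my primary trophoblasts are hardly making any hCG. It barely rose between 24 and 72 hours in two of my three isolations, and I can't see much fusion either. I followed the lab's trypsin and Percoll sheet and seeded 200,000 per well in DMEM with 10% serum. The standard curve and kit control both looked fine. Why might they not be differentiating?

My best bet is that too few cells are attaching, because trophoblasts barely divide and need contact to fuse. Your 200,000 is plenty in a 96-well plate but sparse in a 24-well or anything larger. Aim for 250,000 to 300,000 viable cells per cm².

Next comes overdigestion, which would explain the variation between isolations. If viability is below about 85% or many cells float overnight, shorten the digests, quench each harvest promptly in serum and start within an hour of delivery.

The Percoll cut may also be carrying fibroblasts or syncytial fragments. Fragments release hCG early, masking a later rise. Take a narrower band, wash after overnight attachment and change the medium daily, comparing 24-hour collections normalised to protein through 96 hours.

The quickest check is to fix a spare well at 24 hours and stain for cytokeratin 7, vimentin and nuclei. Scattered islands point to density or damage, while under about 90% cytokeratin 7 positivity points to purity. E-cadherin staining at 72 hours reveals fusion that phase contrast misses.

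Next time, plate two densities, each with and without 250 µM 8-bromo-cAMP. If dense, pure cultures respond only with cAMP, try another serum lot, ideally the one from your good isolation. If even cAMP fails, change the trypsin lot and review the tissue's condition.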